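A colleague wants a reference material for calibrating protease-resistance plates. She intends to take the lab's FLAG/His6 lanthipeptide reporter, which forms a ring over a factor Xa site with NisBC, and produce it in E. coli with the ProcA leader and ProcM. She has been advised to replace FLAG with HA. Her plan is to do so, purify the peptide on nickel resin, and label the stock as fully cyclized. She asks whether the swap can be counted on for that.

She can count on the swap for detectable ring formation, but not for a fully cyclized stock. With ProcM, the FLAG version of this reporter gives no resistant product despite having the matching leader. The HA version gives a detectable amount, so the advice is right and she should build it with HA and His6.

The weak point is the label on the tube. Nickel resin collects linear and cyclic peptide alike. If she defines that mixture as 100 percent cyclized, any linear material in it will inflate the values calibrated against it.

She should measure the stock itself. After confirming a good undigested signal, she should treat equal portions with factor Xa or buffer, capture by His6, and detect HA. Percent resistance is 100 times the digested signal divided by the mock-digested signal. Peptide made without ProcM will show how much signal survives when there is no ring.

She should make the HA version, label each batch with its measured resistance, and use it as a positive control at that value.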